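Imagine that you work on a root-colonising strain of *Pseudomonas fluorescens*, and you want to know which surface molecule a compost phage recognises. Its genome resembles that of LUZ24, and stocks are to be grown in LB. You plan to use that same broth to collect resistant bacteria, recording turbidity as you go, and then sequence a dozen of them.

Notice that the broth for making stocks is also being trusted to select mutants, with a relative of LUZ24. A phage can multiply while leaving most of its hosts alive. On *P. aeruginosa* PAO1, two such phages kill too weakly in LB to select resistance. Move them to acetate minimal medium and they clear the culture, selecting cells without their receptor, Psl. Having little surface Psl in LB could be the reason, but so could growth rate or shielding by O-antigen.

Even in PAO1, laboratories get different outcomes, and you have another species, so look for the effect yourself. Take LB and MOPS with 20 mM acetate, calcium chloride and ferrous chloride. Start triplicates at 10⁵ CFU/mL, with and without one phage per cell, and measure turbidity hourly for a day at your strain's usual temperature.

Those curves tell you where the phage kills. Naming the receptor still takes purified mutants, sequencing, adsorption and complementation.

So collect your dozen from the medium where infected cultures clear and controls grow, and begin with LB if both qualify.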